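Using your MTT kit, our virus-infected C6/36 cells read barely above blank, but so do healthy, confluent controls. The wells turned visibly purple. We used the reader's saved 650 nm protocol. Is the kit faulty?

The kit is probably fine, since purple wells mean the cells made formazan. The likely problem is reading at 650 nm, where it absorbs weakly.

1. Check that the crystals are fully dissolved, and remove any bubbles.
2. Read at 570 nm (550 to 590 nm is fine), using 650 nm only as an optional reference to subtract.
3. Subtract a cell-free blank containing medium, MTT and solubiliser.

If you still have the plate and it has stayed dark and hasn't evaporated, reread it now. Healthy controls should be well above blank. If they aren't, try another reader to rule out a filter problem. Save the corrected protocol under a new name so nobody picks the old one.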